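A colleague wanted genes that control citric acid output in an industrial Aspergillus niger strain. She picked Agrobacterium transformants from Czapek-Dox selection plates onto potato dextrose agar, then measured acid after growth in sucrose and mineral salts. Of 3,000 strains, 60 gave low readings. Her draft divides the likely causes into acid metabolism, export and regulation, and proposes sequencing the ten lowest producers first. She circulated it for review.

The draft needs a category for strains that could not grow in the assay. Recovery on Czapek-Dox seems to exclude them, but those plates also held untransformed hyphae and bacteria, which may have supplied missing nutrients. That feeding is an untested explanation, yet deficient mutants can come through such selection, and potato dextrose agar would keep them alive.

The screen then concentrates them. Their share of hits equals their collection frequency times their chance of scoring, divided by the hit rate. Her hit rate is 2%, and a starving strain almost always scores. A hypothetical frequency of 0.4% would therefore account for a fifth of her hits. Choosing the lowest producers is likely to favor poor growers further.

Before sequencing, she should do the following.

1. Isolate a single spore from every hit on rich medium, verify that no bacteria remain, and wash the resulting spores to reduce nutrient carryover.
2. Spot equal numbers on rich agar, antibiotic-free Czapek-Dox and the screening medium. Include the parent, separate the strains, and record diameter and density after about a week.
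3. Compare sucrose, glycerol, ethanol and an organic acid as sole carbon sources.
4. Label strains that thrive only on rich agar as candidate auxotrophs, those weak everywhere as generally impaired, and those failing on particular carbon sources as likely utilization mutants.
5. Supply candidates with amino acids, vitamins or nucleobases, in pools and then individually. Replace nitrate with ammonium to check assimilation. Poor growth alone cannot identify a biosynthetic gene, because peroxisome mutants can look similar.
6. Weigh biomass under assay conditions, and see whether supplementation restores growth and acid together. Report the count in each class, and establish causal genes by complementation or independent deletion.

Strains that grow normally while making little acid should lead her sequencing list.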